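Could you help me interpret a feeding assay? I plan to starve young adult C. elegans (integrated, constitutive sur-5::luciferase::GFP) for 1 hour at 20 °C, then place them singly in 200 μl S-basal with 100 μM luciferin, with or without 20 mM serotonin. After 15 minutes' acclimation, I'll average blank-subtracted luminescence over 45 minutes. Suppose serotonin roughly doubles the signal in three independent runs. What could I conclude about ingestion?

The detail that matters is that luciferin is supplied outside the worm. It crosses the cuticle poorly and enters mainly by swallowing, so light output follows the uptake of medium. Light also depends on how much luciferase is present, which raises the question of whether serotonin could simply have increased the amount of reporter.

To explain your result, it would have to roughly double the enzyme pool, averaged over a window just 15 to 60 minutes after exposure. Your transgene is integrated and driven by a constitutive promoter, and both groups start with protein accumulated during the same development and starvation. Doubling that pool so quickly would take a drastic change in synthesis or turnover, which there is no reason to expect from serotonin. By contrast, serotonin stimulates pharyngeal pumping within minutes, even without bacteria, and your control worms will be pumping slowly because they have no food. The timing and direction both fit increased swallowing.

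You can therefore conclude that serotonin increases ingestion in briefly starved young adults. Report that 20 mM serotonin produced roughly twice the luminescence of untreated controls, indicating greater luciferin intake, and give the ratio and its spread across the three runs. Because the wells contain no bacteria, what you have measured is the relative intake of liquid medium, with serotonin stimulating feeding behaviour in the absence of food.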